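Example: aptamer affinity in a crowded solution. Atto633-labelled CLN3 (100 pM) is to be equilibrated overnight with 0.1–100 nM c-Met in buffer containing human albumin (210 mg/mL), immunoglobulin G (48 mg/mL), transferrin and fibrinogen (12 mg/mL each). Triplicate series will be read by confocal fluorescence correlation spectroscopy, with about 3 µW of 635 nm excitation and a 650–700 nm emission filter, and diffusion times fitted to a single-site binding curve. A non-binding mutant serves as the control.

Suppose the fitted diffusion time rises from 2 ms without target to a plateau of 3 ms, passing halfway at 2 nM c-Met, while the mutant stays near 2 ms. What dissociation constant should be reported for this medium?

The labelled aptamer can remain free, bind c-Met or associate with the bulk proteins. Such association, or sequestration of c-Met, could shift the midpoint relative to clean buffer. That is part of the effective affinity in this medium, so it makes the constant an apparent one without invalidating it. The flat mutant series argues against viscosity or general stickiness causing the rise.

Binding also removes free target, but at half saturation only 0.05 nM of the 2 nM is consumed, a negligible correction.

At detection, 100 pM supplies only roughly 0.03–0.06 molecules per focal volume, so background from 282 mg/mL protein could rival or exceed the signal even with red excitation. However, uncorrelated background lowers the correlation amplitude without changing its decay time. Diffusing fluorescent impurities would add a constant component, mainly compressing the shift. If they had overwhelmed the measurement, CLN3 and the mutant would look alike, whereas only CLN3 shows a saturable change. With diffusion times just 1.5-fold apart and similar brightness on binding, the fitted time tracks bound fraction nearly linearly.

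The value to report is an apparent dissociation constant of about 2 nM in this protein mixture.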